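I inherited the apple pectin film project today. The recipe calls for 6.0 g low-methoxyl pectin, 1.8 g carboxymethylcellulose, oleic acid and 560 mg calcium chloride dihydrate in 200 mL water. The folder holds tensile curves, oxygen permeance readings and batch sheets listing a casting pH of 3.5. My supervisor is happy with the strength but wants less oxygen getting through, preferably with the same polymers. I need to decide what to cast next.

My first impulse is to add more crosslinker, but that risks cracking and leaves the mixture acidic. Calcium links ionized carboxyl groups, whose fraction is about 1/(1 + 10^(pKa − pH)). With pectin's pKa near 3.5, our chloride recipe offers it only half of them.

So I should change the counter-ion and hold calcium constant. Anhydrous calcium propionate ought to bring the pH near 4.8 and ionization near 95%. I need 560 × 1.27, or 711 mg. Failing that, 670 mg calcium acetate monohydrate will serve.

I'll dissolve it in 50 mL of the recipe's water, trickle it into the briskly stirred blend, and hold 75 °C for half an hour. After cooling, I'll read the pH, spread the more viscous liquid, and dry it for 18 hours at 40 °C.

I expect lower oxygen permeance with similar strength. Still, not every lab sees that, and the pH explanation is unproven. I'll cast fresh replicates of both recipes and compare permeance times thickness at our working humidity.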